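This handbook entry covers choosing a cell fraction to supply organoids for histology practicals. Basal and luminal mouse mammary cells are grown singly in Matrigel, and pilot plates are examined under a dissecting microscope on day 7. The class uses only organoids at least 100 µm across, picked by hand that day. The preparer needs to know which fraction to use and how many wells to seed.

Overlooked small clones matter when counts stand for progenitor frequency, which calls for replating every well. Here only large, pickable organoids count, so inspection is sufficient.

1. Count wells with an organoid of at least 100 µm on day 7, because that matches the class requirement.
2. Divide by wells seeded and choose the higher-yielding fraction, to save plates.
3. Divide the number of organoids needed by that yield, adding spare wells for picking losses.
4. Label the figure "usable organoid yield", because it does not measure progenitor abundance.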